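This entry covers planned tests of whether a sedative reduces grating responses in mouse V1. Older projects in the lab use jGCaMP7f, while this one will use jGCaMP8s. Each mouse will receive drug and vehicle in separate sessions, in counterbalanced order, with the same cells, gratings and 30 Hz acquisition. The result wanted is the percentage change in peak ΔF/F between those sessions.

1. Compare drug and vehicle directly. Peak amplitudes mislead when a reference comes from another indicator, stimulus or frame rate, but each mouse here supplies its own reference, matched on all three.
2. Extract preferred-grating peaks with the standard pipeline and average them within each session, giving one pair of values per animal.
3. Calculate 100 × (drug − vehicle) ÷ vehicle. Both terms come from 8s, so its larger peaks relative to 7f never enter the comparison.
4. Run the usual paired test across mice, because sessions share animals, and report the mean change as the sedative's effect.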